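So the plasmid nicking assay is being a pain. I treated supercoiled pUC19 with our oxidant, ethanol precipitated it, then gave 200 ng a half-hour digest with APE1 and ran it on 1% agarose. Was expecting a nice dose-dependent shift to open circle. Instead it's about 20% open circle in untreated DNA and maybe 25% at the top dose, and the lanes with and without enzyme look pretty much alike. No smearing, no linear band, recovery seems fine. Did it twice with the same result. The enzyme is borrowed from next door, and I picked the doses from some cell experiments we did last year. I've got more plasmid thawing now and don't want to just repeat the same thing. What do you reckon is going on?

My best bet is too few lesions. Doses that affect cells can barely touch a 2.7 kb plasmid, especially if the oxidant needs metals or metabolism. Your shift amounts to only about 0.06 nicks per molecule, and 20% starting open circle is tolerable.

The other candidates are inactive APE1 and oxidised bases such as 8-oxoguanine, which APE1 essentially ignores. To separate them, make an abasic control by heating plasmid in 10 mM citrate, 100 mM NaCl, pH 5, at 70 °C for 15 minutes. Run that and your oxidised DNA with no enzyme, APE1 and Fpg, plus Endo III if available.

- If APE1 doesn't nick the abasic control, get fresh enzyme or use Endo IV. Check your buffer too, aiming for pH 7.5, 50 mM KCl and 5 mM MgCl2.
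- If Fpg or Endo III nicks the oxidised DNA but working APE1 doesn't, you have base damage, so use that glycosylase as your readout.
- If only the abasic control responds, raise the dose. I'd include 10, 100 and 1,000 times your top dose today.

Treat in phosphate buffer, since Tris, DMSO and leftover ethanol scavenge radicals. If your oxidant is peroxide, add about 10 µM fresh iron(II), with an iron-only control. Aim for 30 to 60% open circle, and subtract each matching no-enzyme lane.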